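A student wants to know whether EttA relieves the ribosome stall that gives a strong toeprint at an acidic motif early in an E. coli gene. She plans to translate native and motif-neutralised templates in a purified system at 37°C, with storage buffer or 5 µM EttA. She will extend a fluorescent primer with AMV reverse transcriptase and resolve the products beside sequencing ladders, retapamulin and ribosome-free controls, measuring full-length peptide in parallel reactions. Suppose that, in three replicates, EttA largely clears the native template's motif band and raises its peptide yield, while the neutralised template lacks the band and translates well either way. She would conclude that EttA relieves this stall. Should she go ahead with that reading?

A toeprint can fade because ribosomes move past a site or because fewer ever reach it, so I first need to separate those possibilities. EttA binds the ribosomal E site and can restrain entry into elongation, particularly when ADP is high relative to ATP. At 5 µM, it could plausibly erase a downstream band by holding ribosomes at the start codon. That would lower peptide output, however, and probably on both templates. Here the native yield rises and the neutralised template translates well either way. Simply ejecting stalled ribosomes with their unfinished chains would not readily explain more full-length product either.

I also wonder whether the band really represents a ribosome. AMV reverse transcriptase can stop at RNA structures, and changing the motif could remove such a structure. The ribosome-free control tests that directly, while retapamulin traps ribosomes at initiation and should remove a band that requires elongation. The ladders let her check that the stop lies roughly 16 nucleotides downstream of the start of the expected P-site codon. Interference with primer extension by EttA would not account for the separately measured gain in peptide.

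Could the protein preparation just improve translation generally? The storage buffer control covers added salts and glycerol. More initiation should send more ribosomes into an unrelieved stall, maintaining or strengthening the band. Instead, the band falls as product rises, and the benefit tracks the acidic motif. The experiment does not establish how much this matters in living cells, or exactly how EttA acts, but her conclusion needs neither.

I would go ahead with her reading. With the stated controls behaving as expected, I am fairly confident that EttA relieves this stall in the purified system, and I see little risk that reduced ribosome loading or a reverse transcription artefact explains the result.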